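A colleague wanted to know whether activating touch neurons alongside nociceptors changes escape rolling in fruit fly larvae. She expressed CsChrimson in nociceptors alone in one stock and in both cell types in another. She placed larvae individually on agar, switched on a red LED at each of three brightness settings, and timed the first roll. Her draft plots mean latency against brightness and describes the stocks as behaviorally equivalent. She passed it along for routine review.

Calling the stocks equivalent would mistake agreement under one waveform for agreement in general. Every setting switched on abruptly, which tends to synchronize sensory firing and may hide differences that appear with gradual recruitment. Group means also conceal whether an individual responds consistently.

She should keep the pulses and add a linear ramp, with intensity equal to the maximum multiplied by elapsed time over ramp duration. A pilot should set one ramp for both stocks, with the faster stock rolling early enough to leave ample room for late responses. Each tracked larva should receive both waveforms in counterbalanced order, including about seven ramps with rests between them. Trials without a roll stay in as censored observations.

She should then plot cumulative latencies by waveform and compare the stocks on each larva's median and its SD divided by its mean.

The reasoning comes from limited mouse work and may not transfer, so a 15 s ramp is only a starting point. Plotting latency against trial number will help expose habituation or opsin desensitization, and opsin-negative larvae will reveal responses to light or heat alone.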